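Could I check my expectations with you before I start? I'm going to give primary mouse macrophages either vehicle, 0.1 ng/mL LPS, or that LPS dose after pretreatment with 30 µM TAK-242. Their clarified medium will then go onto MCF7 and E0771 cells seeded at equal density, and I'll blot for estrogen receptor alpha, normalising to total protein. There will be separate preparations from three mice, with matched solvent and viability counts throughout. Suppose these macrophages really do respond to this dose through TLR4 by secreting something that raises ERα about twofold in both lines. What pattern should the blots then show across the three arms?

Let's follow the signal. LPS engages macrophage TLR4, and the cells release our factor. Clarification removes cells and debris while soluble material travels on to the cancer cells, whose ERα we then extract and compare with total protein. TAK-242 blocks the first step, leaving only basal secretion.

Residual LPS travels too, so could it raise ERα directly? Transferred TAK-242 could block that as well, so our third arm wouldn't distinguish the routes. But we have at most 0.1 ng/mL, before any uptake or dilution. Macrophages detect so little because they are rich in CD14 and TLR4–MD-2, while these carcinoma cells are far less sensitive. That trace would have to double ERα in both lines to mimic our effect, which is unlikely.

What about the inhibitor itself? Unless we wash it out, up to 30 µM reaches the cancer cells. That is a generous dose, but to distort the pattern it would have to change ERα substantially relative to total protein. Modestly slower growth largely normalises out, and our viability counts would expose serious toxicity. We would have reason to pursue this if the third arm fell well below vehicle.

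So, setting vehicle to 1 within each line and mouse preparation, we expect about 1 for vehicle, 2 for LPS and close to 1 for TAK-242 plus LPS. The E0771 bands will probably be much fainter than the MCF7 bands, but the relative pattern should be the same.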